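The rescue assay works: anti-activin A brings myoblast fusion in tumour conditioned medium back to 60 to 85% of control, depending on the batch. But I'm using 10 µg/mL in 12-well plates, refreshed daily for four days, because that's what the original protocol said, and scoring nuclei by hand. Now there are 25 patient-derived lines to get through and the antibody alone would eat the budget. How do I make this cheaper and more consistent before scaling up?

Move to 96-well plates, titrate the antibody and automate the scoring. Going from 1 mL to 100 µL cuts antibody use tenfold, and a lower dose with fewer feeds could save several times more.

- Keep cells per cm² the same, use four wells per condition, and fill the outer wells with PBS.
- Test 0.3, 1, 3 and 10 µg/mL in your most potent medium, comparing daily feeding with one change at 48 hours. Choose about twice the lowest dose giving full rescue.
- Condition at a fixed cell density, volume and time, then pool and freeze single-use aliquots. Measure activin A by ELISA, since differing levels may explain your batch variation and high secretors may need more antibody.
- Stain for myosin heavy chain and DAPI, image fixed positions, and calculate fusion index in CellProfiler or Fiji, checking it against a few hand counts.
- Use one myoblast bank, serum lot and antibody lot, with control medium, isotype and a reference conditioned medium on every plate.

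Screen all 25 lines without antibody first, then rescue only those that inhibit fusion. If myotubes peel in 96-well plates, use 48-well. SB431542 is a cheap alternative for triage, but also blocks TGF-beta and myostatin signalling, so confirm hits with the antibody.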